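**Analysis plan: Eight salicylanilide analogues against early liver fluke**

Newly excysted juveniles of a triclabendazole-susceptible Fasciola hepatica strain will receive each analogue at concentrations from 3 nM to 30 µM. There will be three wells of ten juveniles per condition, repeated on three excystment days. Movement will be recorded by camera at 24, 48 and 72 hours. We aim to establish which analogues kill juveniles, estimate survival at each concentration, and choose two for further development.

**Endpoints.** Motility and viability will be analysed separately, and all conclusions about killing will rest on viability. Salicylanilides can hold juveniles completely still for days without killing them, even at about 1,000 times the motility IC50. Treating non-movers as dead could therefore turn majority survival into an apparent total kill, and ranking by IC50 could select the wrong analogues.

**Movement.** Each reading will be normalised to solvent controls from the same batch and time, as untreated activity can rise during culture. Fitted values will be labelled "IC50 for motility inhibition".

**Viability.** Directly after the last recording, the filmed juveniles will undergo three washes in phosphate-buffered saline at 37°C. They will then spend 20 minutes in the dark at 37°C with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL) before both channels are imaged.

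**Acceptance.** A staining run will be valid only if solvent controls are green and juveniles exposed to 40 µM triclabendazole for 72 hours are red.

**Calculation.** Individuals showing green alone will be classed as viable, and those showing red alone as dead. All others will be listed as ambiguous. Viability will equal 100 × viable juveniles / juveniles examined, presented with raw counts and replicates for every concentration.

**Missing data.** Wells lacking valid staining will be reported by number moving, with survival "not determined". We will not impute survival from movement or borrow a correction factor, because evidence on the size of the gap is thin and it varies between compounds.

**Decisions.** Analogues will be ranked by confirmed death at matched concentrations, and only those causing it will be termed flukicidal. Stationary green juveniles will be described as immobilised but viable at 72 hours. Analogues that only paralyse may still be useful and will be assessed for reversibility by washout and continued culture. Conclusions will not extend to infectivity or adult flukes.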